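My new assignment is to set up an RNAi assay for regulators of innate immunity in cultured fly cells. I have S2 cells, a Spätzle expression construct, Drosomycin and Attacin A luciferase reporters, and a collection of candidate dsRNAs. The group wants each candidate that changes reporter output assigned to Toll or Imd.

My most important decision is the specificity control. The textbook suggests Relish, but Spätzle-induced Drosomycin in S2 cells needs both Relish and Dorsal. Using Relish would make a sound Toll assay look contaminated or nonspecific. I need to separate the pathways further upstream.

1. I will calibrate first, since results from other laboratories are mixed and our stock may differ. I expect MyD88, Dorsal or Relish knockdown to remove most induction, and Dif, PGRP-LC, Imd, Tab2 or Kenny knockdown to leave most of it. Each dsRNA goes in together with the reporter, an actin-driven normaliser and Spätzle. I will include induced and uninduced GFP dsRNA wells and read at about 48 hours.

2. I will divide reporter by normaliser to get R, then calculate percent activity as 100 × R(knockdown)/R(induced GFP). The uninduced value represents complete loss, and the calibration supplies my effect sizes.

3. For screening, MyD88 will be the control that should block, and Imd or Kenny the one that should not.

4. An inactive dsRNA would also spare the signal, so I will test the Imd-side reagents on Attacin A after four hours with heat-killed E. coli. If they suppress that but spare the Spätzle response, upstream Imd signalling is unlikely to explain the need for Relish. If they lower both, I will look for unintended Imd stimulation.

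5. Where a candidate knockdown raises a reporter, I will co-silence MyD88 or Imd. Suppression tells me which adaptor is needed. It does not put the candidate upstream, since a downstream inhibitor could be restraining basal signalling.

6. I will confirm candidates in infected and uninfected flies using several target genes, because Attacin A and Diptericin can move in opposite directions.

Another stock, promoter or stimulus means recalibrating. I will not carry the Dorsal and Relish requirement over to adults, where Dif is the main Toll effector.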